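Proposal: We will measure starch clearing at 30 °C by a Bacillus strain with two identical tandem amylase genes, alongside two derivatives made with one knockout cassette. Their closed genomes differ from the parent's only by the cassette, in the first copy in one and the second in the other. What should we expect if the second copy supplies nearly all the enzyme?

Review: A cassette with two possible destinations ordinarily makes me cautious, because a collection of clones may represent just one of them. Tandem copies can yield knockouts very unequally, and if the influential copy is never hit, unchanged halos pass for redundancy.

That mistake requires one mutant to be missing unnoticed. Your genomes establish that you hold both, with the duplication preserved, so how readily each arose no longer matters.

On your hypothesis, expect much less clearing from the second-copy mutant and nearly parental clearing from the first-copy mutant. Spot equal inocula of all three strains on replicate plates and compare them directly, as proposed.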